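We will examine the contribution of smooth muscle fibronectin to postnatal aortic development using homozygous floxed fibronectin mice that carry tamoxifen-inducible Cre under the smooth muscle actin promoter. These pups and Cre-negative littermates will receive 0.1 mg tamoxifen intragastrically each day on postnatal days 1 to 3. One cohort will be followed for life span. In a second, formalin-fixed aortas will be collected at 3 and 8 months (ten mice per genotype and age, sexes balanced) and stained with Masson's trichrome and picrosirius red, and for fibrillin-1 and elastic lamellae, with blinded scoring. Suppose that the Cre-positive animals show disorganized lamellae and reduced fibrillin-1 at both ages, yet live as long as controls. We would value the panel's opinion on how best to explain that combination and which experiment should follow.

Fibronectin scaffolds fibrillin-1 assembly, which in turn guides elastin deposition, so the histology fits loss of local fibronectin while the lamellae are forming. Shared tamoxifen exposure and blinded scoring support that attribution.

One might ask whether three doses left enough undeleted cells to mask the loss. Some escape is likely, but this is a usual neonatal regimen, recombination is permanent, and the defects are present at both 3 and 8 months. Deletion was evidently sufficient to cause lasting damage that escaping cells did not repair. Nor does normal survival imply failed deletion, since mice can tolerate considerable lamellar disorder without rupture.

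These animals also retain a large supply of fibronectin that this Cre does not touch. Hepatocytes secrete it into plasma, from which it can enter vessel walls and assemble into matrix.

The best explanation is that smooth muscle fibronectin is needed for orderly aortic architecture, while plasma fibronectin plausibly preserves enough integrity for survival. Test this next by adding albumin-Cre and comparing survival, aortic structure and wall fibronectin in double knockouts, both single knockouts and controls.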